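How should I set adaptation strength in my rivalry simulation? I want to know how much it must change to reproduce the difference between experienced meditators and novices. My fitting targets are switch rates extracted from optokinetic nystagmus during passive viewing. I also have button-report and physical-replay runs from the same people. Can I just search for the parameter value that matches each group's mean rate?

Fix the targets before searching, or you will probably underestimate the change in adaptation. Nystagmus detectors can track reference counts at a correlation near 0.9 while giving slow switchers too many events and fast switchers too few. Your simulation would absorb that distortion as biology.

A reasonable description is M = hT + f: the observed rate equals a fraction h of the true rate, plus a constant false alarm rate. If h were 0.7, you would be fitting only 70% of the real gap.

Get h and f from the slope and intercept of detected versus reported rates, and check them against replay, since button noise also lowers the slope. Then fit your simulation to (M − f)/h. Use separate coefficients if the groups' errors differ, and inspect blinks and dropouts, because unequal errors can enlarge a gap too.

Don't imitate the detector by deleting short simulated percepts unless event matching shows that it preferentially misses them.

Resample participants through calibration and parameter search, and show fits to both raw and corrected targets. This description has little direct testing, so try it on held-out runs and acknowledge that passive viewing could alter the coefficients.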